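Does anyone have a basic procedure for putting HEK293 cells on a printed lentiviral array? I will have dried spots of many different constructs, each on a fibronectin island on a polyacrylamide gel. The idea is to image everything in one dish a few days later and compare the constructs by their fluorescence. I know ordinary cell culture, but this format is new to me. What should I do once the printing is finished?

All your constructs share one pool of medium, and on these arrays rinsing increases their spread between islands. That applies both before seeding and after attachment, so drop the ordinary habits of washing away loose material and floating cells.

Pipette HEK293 cells onto the fresh, unrinsed print to give 40% confluence. Leave the dish for half an hour at room temperature, then put it at 37 °C with 5% CO₂ in that very same medium. Image after two to three days, when washes and perfusion are tolerated.

You can still get the odd cell expressing its neighbour's construct. Before taking an island's mean, omit patches that are unusually bright or behave differently over time.

If you change the cells, buffer, substrate or spacing, check whether the effect holds. Print two colours side by side with some vector-free islands, and compare the fractions of wrong-colour or stray fluorescent cells with no rinse, an early rinse and a later one. Start without rinsing, and add a wash only when it beats unrinsed dishes printed in the same run.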